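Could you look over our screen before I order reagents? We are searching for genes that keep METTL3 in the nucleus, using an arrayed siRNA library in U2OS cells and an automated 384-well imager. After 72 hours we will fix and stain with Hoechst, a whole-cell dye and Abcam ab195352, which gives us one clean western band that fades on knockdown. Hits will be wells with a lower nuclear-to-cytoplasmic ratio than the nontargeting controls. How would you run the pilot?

Change the antibody order to Proteintech 15073-1-AP. Although ab195352 recognizes nuclear and cytoplasmic METTL3 on denaturing blots, it gives little cytoplasmic signal in immunofluorescence. Your best hits could therefore look unchanged, or resemble wells that have simply lost protein. Knockdown validation cannot warn you about a pool that never stains, and no analysis software can recover it.

I would run the pilot in this order.

1. Titrate 15073-1-AP on nontargeting and METTL3 siRNA wells. Take the dilution that best separates them in both compartments, since diffuse background can pass for cytoplasmic protein.
2. Set up positive controls. WTAP depletion suits your siRNA format. Another candidate is 5 mM aspirin with 3 mM nicotinamide for 24 hours, though that recipe comes from breast cancer cells and needs confirming in U2OS.
3. Grow each pilot condition in dishes too. Blot whole-cell, nuclear and cytoplasmic lysates for METTL3, with lamin B1 and tubulin to assess purity.
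4. If feasible, express siRNA-resistant tagged METTL3 in depleted cells. Under your plate fixation protocol, tag and METTL3 staining should shift together.
5. Once the positive control is visible, score each cell as (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Export the two intensities as well.

Start the library only when images and fractions agree in direction. Their numerical ratios can differ. Suspect the stain if clean cytoplasmic fractions gain METTL3 while the imaged cytoplasm stays flat, or if nuclei dim with no cytoplasmic rise and no fall in total protein.

The evidence for this choice comes from a single laboratory, so repeat these checks for each new lot. There is no correction factor for ab195352, and nobody should assume another fixative will rescue it. Keep it for your westerns.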